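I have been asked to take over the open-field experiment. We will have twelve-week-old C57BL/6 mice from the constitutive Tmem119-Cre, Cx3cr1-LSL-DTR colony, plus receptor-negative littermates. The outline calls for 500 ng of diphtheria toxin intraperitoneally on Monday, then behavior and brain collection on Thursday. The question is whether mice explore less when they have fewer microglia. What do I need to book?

Thursday suits the microglia, which are reduced by day 3. But this dose also kills lung interstitial macrophages and some lung monocytes, so brain counts alone cannot tell me why a mouse moves less.

My first move is to add 50 ng groups of both genotypes. That dose takes out the interstitial macrophages while leaving microglia in place. I should remember that it isn't an established control.

I also need extra mice from all four groups for lungs on Tuesday, at 24 hours. I'll set aside CD11c-high alveolar macrophages, then count CD11b-positive, CD64-positive interstitial cells apart from CD64-negative monocytes. Since I'm measuring movement, I'll count Cx3cr1-expressing cells in leg muscle too. Thursday's brains must show microglia preserved at 50 ng and reduced at 500 ng.

If low-dose carriers explore less than their littermates, the effect doesn't need microglial loss, though I couldn't pin it on the lung. If only high-dose carriers do, missing monocytes or heavier lung depletion could still explain it. I'll request the extra animals and book the cytometer for Tuesday and Thursday.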